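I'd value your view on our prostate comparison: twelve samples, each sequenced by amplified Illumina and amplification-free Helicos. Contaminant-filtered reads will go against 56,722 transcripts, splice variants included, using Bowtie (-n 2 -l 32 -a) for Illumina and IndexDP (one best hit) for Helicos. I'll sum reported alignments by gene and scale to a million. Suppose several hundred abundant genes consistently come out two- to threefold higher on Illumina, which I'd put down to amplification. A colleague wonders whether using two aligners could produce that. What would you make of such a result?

I'll start with what the Illumina number actually counts. With -a, Bowtie reports every valid alignment, and this reference contains splice variants. A read from an exon shared by five transcripts therefore produces five alignments, and summing by gene counts it five times. The same read under IndexDP's single best hit counts once.

Would scaling to a million cancel that? It removes only the average inflation. Each gene is left multiplied by its own alignments per read, divided by the library-wide average. As a rough illustration, if that average is two, genes with four to six matching isoforms come out two- to threefold higher on Illumina, while single-isoform genes are halved. Paralogues can add further hits. So with no amplification bias at all, I'd expect hundreds of genes to show your pattern. It would recur in all twelve samples because the annotation never changes, and it would be clearest in abundant genes, where sampling noise is small.

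Could the aligners' different handling of mismatches and indels also matter? It could shift some repetitive or closely related genes, but I doubt it would rival this multiple counting. PCR bias remains possible too, although abundance alone gives a template little advantage per molecule, and the platforms also differ in library preparation and read length.

I wouldn't attribute this result to amplification. Your colleague is right to wonder, and the likeliest cause is specifically the all-hits versus one-hit reporting. I'd recount the existing Illumina output so that each read contributes once per gene, and treat reads matching several genes identically on both platforms. I'd also plot the original ratio against alignments per read for each gene, expecting a strong relationship that largely disappears after recounting. Only the surviving differences are candidates for amplification bias, which I'd then examine against GC content and duplication.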